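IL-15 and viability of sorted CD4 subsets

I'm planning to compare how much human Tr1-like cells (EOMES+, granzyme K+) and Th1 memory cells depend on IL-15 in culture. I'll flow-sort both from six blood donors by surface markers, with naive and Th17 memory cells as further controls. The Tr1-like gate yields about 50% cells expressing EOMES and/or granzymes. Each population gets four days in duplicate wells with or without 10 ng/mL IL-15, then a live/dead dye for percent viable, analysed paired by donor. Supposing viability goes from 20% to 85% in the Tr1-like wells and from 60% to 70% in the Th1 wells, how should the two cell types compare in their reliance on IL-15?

Your dye reports the fraction of recovered cells with intact membranes, whatever their identity, so the unmarked half of the Tr1-like gate could contribute to the rescue. But if the true Tr1-like cells ignored IL-15, the contaminants could supply at most 50 percentage points, even by going from all dead to all alive. You have 65. With stable proportions, at least 70% of the marker-positive cells must be alive with IL-15 and at most 40% without it, a gain of at least 30 points against 10 for Th1. Contaminants resembling ordinary memory cells would actually dilute the effect.

IL-15 could also raise percent viability by making survivors divide. However, going from 20% to 85% through division alone would require more than twentyfold expansion if the dead cells remain countable, which is implausible in four days without antigen receptor stimulation. Counting beads and an endpoint EOMES and granzyme K stain would refine the estimate.

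I would read the Tr1-like cells as substantially more reliant on IL-15 for survival in culture. They survive poorly without it and are largely rescued by it, whereas Th1 cells mostly survive anyway. Report gains of 65 versus 10 points, describing the first population as Tr1-enriched.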